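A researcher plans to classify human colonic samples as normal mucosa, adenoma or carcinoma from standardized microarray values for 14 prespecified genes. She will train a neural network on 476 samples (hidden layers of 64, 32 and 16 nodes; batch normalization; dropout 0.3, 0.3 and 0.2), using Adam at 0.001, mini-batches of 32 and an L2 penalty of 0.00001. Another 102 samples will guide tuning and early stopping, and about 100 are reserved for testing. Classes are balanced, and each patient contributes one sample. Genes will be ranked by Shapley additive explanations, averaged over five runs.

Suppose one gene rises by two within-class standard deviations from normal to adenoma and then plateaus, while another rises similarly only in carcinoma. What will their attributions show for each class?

Let's write the means across normal, adenoma and carcinoma as 0, 2, 2 for gene A and 0, 0, 2 for gene B. A separates normal from the rest, B separates carcinoma from the rest, and we recognize adenoma by high A with low B.

With roughly 3,600 weights and 476 samples, could we be memorizing noise? Noise would have to rival two-standard-deviation signals, which the network should learn early. Dropout and early stopping make that unlikely, and the test set would expose serious overfitting.

What are we comparing against? Shapley values measure departures from a background prediction, and that choice does not cancel over five runs. A normal-only background would shrink B's attribution in adenomas towards zero. With the usual training-set background, however, our balanced classes put A's mean at about 1.3 and B's at 0.7, so an adenoma's normal level of B is informative.

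Explaining class probabilities against that background, we should see A dominate the pair for normal, with low values supporting it and high values opposing it. B should dominate for carcinoma, with high values supporting it. Low B adds a little support for normal, and high A a little for carcinoma. For adenoma, both should matter comparably, with high A and low B positive, and low A and high B negative. Correlated genes may share some credit, but we expect this pattern to hold. B's importance for adenoma reflects its exclusion of carcinoma, so we read the signed plots alongside the rankings.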